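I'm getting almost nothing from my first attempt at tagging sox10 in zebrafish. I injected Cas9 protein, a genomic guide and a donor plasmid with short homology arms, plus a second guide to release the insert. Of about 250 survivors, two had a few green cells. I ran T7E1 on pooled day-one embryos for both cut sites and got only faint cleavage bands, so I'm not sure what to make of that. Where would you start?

I'd start with cutting at the sox10 site, since weak genomic cutting is the likeliest limit on your knock-in. The faint donor band tells you little, because cut plasmid can be degraded or integrated, and unedited copies in the cytoplasm probably dominate the PCR unless you isolate nuclei first. T7E1 also underestimates editing, so get a proper number first.

1. Sequence the sox10 amplicon from your existing lysate and an uninjected control, and run ICE or TIDE. I'd want at least 60–70% indels. Check the control trace for polymorphisms in the guide site and homology arms too.
2. If editing is low, inject a proven tyr guide alongside your next attempt. Poor pigment loss at two days points to Cas9 or delivery, so use fresh protein and inject about 1 nl of 5 µM RNP into the cell early in the one-cell stage. If tyr works, screen two or three other sox10 guides, remembering that moving the cut means adjusting the arms.
3. If sox10 cuts well, test donor release by digesting the plasmid in vitro with Cas9 and the release guide. Replace the guide or correct its target sites if that fails, though cutting in a tube doesn't guarantee good activity in embryos. Assemble each RNP separately before mixing for injection.
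4. Check the design. Arms of 24–48 bp should match your own fish and normally abut the genomic cut, the tag must be in frame, and a C-terminal fusion must remove the stop codon.
5. Try about 10 and 25 pg of clean, endotoxin-free donor, as more DNA often just adds toxicity.

Screen at 24–48 hours in the neural crest and otic vesicle, under good magnification because endogenous tags can be dim. Run PCR across both junctions on some embryos, including dark ones, to distinguish poor integration from poor visibility. If your two positives are alive and glow in the right places, raise them.

If cutting is good and integration stays rare, try a PCR donor with 5′-modified ends, or intron targeting, which tolerates imprecise junctions.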